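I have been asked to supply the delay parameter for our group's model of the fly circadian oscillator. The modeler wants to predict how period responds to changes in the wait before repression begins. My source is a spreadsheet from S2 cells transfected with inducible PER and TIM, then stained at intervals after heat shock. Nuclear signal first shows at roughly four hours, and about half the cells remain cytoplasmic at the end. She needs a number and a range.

What catches my eye is that half the cells never show entry. TIM needs importin α1 to bring PER in, and some S2 sublines seem short of it. Extra importin does not appear to change period in flies, so fitting this curve could build a culture bottleneck into every prediction.

Before sending a number, I will blot our subline for importin α1. I will also repeat the wild-type induction with either a fixed amount of constitutive, full-length importin α1 or empty vector. Two days after transfection, I will give 30 minutes at 37°C and fix at 0, 1, 2, 3, 4, 6 and 8 hours. I need at least 100 cells per condition, scored blind, with nuclear and uniform counted separately.

If importin brings onset forward, import capacity contributes to our lag, and I cannot hand over four hours as a clock constant. Any remaining delay might include real timing, since phosphorylation regulates entry. The evidence for subline shortages is thin, so the paired test matters. Either way, the parameter stays provisional until checked in pacemaker neurons.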